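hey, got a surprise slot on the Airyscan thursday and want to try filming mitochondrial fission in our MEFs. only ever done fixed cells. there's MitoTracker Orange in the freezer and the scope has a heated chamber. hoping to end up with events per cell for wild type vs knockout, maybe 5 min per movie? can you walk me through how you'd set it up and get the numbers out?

Five minutes is a good start, and MitoTracker Orange will do. Seed both lines in #1.5 glass-bottom dishes to be about 50% confluent on Thursday. Stain with 25 to 50 nM for 20 minutes, wash, and image in warm phenol-red-free medium, adding 20 mM HEPES if there's no CO2. Preheat the chamber for an hour.

Use the 63x oil objective, 561 nm laser, focus stabilisation and fast Airyscan mode if available. Film one plane through the thin cell periphery every 2 to 3 seconds, starting below 1% laser power. Practise on a spare dish. If tubules swell or fragment compared with unimaged neighbours, reduce the light, since phototoxicity itself causes fission. Do the same if a faint network appears between them by the last frame, as dye may be leaking into the endoplasmic reticulum, which can obscure splits even while the cell stays bright.

Aim for 10 to 15 cells per genotype, alternating dishes with identical settings. Airyscan-process the movies, blind the filenames and count by hand in Fiji. Score a fission when one tubule splits and the ends stay apart for at least three frames, excluding crossings and focus losses. If wild type gives only a couple of events, extend all movies to ten minutes.

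Report events per cell per minute, but also normalise to the mitochondrial length or area you scored, because the knockout may have a different amount in view. Treat Thursday as a pilot, then collect three independent experiments and use their means for statistics.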